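The serial reaction time task is meant to measure learning, by showing how much people slow down when a practised sequence of cues is replaced. They start adjusting within a few repetitions, however, so the average for the whole block probably understates the first disruption. An effect concentrated in one part fades when combined with the rest.

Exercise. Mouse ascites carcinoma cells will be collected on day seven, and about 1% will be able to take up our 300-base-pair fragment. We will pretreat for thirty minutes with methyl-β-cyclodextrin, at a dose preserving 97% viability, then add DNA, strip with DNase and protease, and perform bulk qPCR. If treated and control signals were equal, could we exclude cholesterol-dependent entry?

Solution. The extract combines cells as the block combines responses, so a concentrated effect may again be lost. Competent cells resemble the earliest responses, but no time window will isolate them. They must be distinguished cell by cell.

This drug can increase the signal five- to twentyfold despite stripping, probably by letting DNA into damaged cells. Complete inhibition plus leakage in 1% of cells, at equal DNA per cell, would give equal signals and still fit 97% viability. We could not exclude the route.

Titrate with fluorescent DNA and an impermeant dye, seeking doses where newly leaky cells carry far less DNA in total than untreated competent cells do. Check nystatin likewise, since it lowers the signal in this carcinoma but can raise it in lymphoma cells. Judge cholesterol dependence only from independent inhibitors at doses that meet this condition.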